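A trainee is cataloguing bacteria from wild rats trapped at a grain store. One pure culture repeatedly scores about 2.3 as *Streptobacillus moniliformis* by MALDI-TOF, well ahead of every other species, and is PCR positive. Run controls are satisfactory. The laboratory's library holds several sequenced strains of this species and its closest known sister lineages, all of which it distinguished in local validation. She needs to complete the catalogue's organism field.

**1. Start by checking what the library can distinguish. What do you find here?**

It contains the closest relatives, and the laboratory has shown that they separate. The winning match has therefore beaten the most plausible alternatives, which makes it informative at species level.

**2. When would the same score and PCR establish only the genus?**

That would happen if close relatives had no entries. Shared protein peaks can lift a sister species above 2.0 as *S. moniliformis*, even when distant species score badly, and shared primer sites can give a positive PCR. She would then write "*Streptobacillus* sp." pending sequence comparison with type strains. Her library has no such gap.

**3. What should she enter, and how should she document it?**

She should enter *S. moniliformis* as usual, without further sequencing, and save the scores, ranked matches and library version. Findings on sister species are limited and differ among laboratories, so she should check that the version she used is the one validated locally and cite that record.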